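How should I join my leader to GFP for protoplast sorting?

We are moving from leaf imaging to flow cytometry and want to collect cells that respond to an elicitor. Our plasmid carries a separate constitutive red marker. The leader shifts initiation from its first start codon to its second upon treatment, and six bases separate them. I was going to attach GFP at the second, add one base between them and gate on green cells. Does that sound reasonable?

Build in a stronger first start and a spacer as well. With only your frameshift, ribosomes that slip past the first start will still make GFP, so resting cells carrying plenty of plasmid could land in your responder gate. The red marker helps account for plasmid dose but cannot remove that background.

Use the full leader, give the first start an adenine-rich Kozak context with a purine at −3, and insert 15 nucleotides plus your extra base between the starts. The resulting 22-base gap is out of frame. Make both changes, because each alone can leave fluorescence. Neither strengthening the start nor dropping the native downstream coding sequence necessarily costs you induction. Avoid creating another start, or a stop in the first frame before GFP.

This has only been established for one leader, so run mock and elicited samples beside frameshift-only, context-only and spacer-only plasmids at matched red intensity. Include in-frame positives and a red-only negative. Check background on a blot, and verify that GFP rises without its mRNA rising. If the populations overlap, tune the context and change the spacer by multiples of three.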